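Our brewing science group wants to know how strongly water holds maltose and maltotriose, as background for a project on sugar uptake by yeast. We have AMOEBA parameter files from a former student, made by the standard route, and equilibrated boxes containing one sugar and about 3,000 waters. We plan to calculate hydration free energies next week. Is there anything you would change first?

Restore the oxygen quadrupoles to their full gas-phase size before you run. Compare your student's files with unscaled Poltype2 output, and wherever a factor of 0.7 was applied, divide all components of that quadrupole by 0.7. Introduce no scaling on hydrogens.

The conventional reduction to 0.6–0.7 suits small alcohols, but it weakens hydrogen bonding at every hydroxyl of a sugar. Glucose alone loses enough to fall about 4–6 kcal/mol short of its commonly quoted hydration strength, and maltotriose would lose considerably more.

Obtain the free energy of turning off each interaction, then subtract the aqueous electrostatic and van der Waals terms from the vacuum electrostatic term. Use three replicates for error bars.

That glucose reference is uncertain, so also run a glucose control at 0.1 mol/kg, looking for finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s. Check your α1→4 torsions against NMR separately, as they remain displaced with full quadrupoles. Revalidate before modeling wort above about 0.5 mol/kg, because this choice worsens diffusion in concentrated sugar.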